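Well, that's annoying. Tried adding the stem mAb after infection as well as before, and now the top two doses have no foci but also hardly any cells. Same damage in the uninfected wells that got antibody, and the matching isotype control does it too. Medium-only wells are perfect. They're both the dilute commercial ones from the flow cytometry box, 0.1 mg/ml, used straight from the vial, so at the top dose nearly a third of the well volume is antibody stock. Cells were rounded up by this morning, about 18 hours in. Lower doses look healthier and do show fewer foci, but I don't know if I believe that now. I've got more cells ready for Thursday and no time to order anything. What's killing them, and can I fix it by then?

It's almost certainly sodium azide, and yes, you can fix it by Thursday. Flow antibodies commonly contain about 0.09%, so your top wells got roughly 4 mM overnight, which is enough to poison cells. That fits the isotype doing it too, and the labels should confirm it. Replacing a third of the medium with buffer may have added stress. Don't trust the lower doses yet, because mildly poisoned cells also make fewer foci.

Borrow desalting spin columns, such as 7K or 40K Zebas, equilibrate them in plain infection medium or PBS, and pass each antibody through two in succession. Alternatively, use a 30 kDa centrifugal concentrator for three or four rounds of tenfold dilution and concentration. That also lets you finish with a stronger stock, but don't spin it dry. Overnight dialysis in the cold against a liter of PBS, with three changes, works too. Treat both antibodies identically, sterilize through a low-binding 0.22 μm spin filter and refrigerate.

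Expect some loss at 0.1 mg/ml. Recheck by A280 if they're in PBS without BSA or gelatin. Otherwise use an IgG ELISA or report the concentrations as nominal.

If you can spare cells beforehand, put the top dose of cleaned and untreated antibody on uninfected wells overnight, alongside the same volume of PBS. Damage with only the untreated stock confirms the formulation. If PBS hurts too, concentrate the antibody to below a tenth of the well volume. If only the antibodies hurt even after cleanup, exchange again or borrow an azide-free, low-endotoxin preparation.

On Thursday, keep the buffer volume equal across wells and run the isotype at every dose, plus uninfected antibody controls. Believe a reduction only where the monolayer is intact and the isotype counts match virus-only wells. Keep the cleaned antibody in the overlay, since much of a stem mAb's effect on multicellular foci can come from limiting spread after entry. If you can't clean up or borrow antibody in time, go back to pretreatment only and wash before overlaying, bearing in mind that the stem mAb may look around tenfold less potent. Label that result as a washout EC50, and don't compare it directly with values from antibody left on.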